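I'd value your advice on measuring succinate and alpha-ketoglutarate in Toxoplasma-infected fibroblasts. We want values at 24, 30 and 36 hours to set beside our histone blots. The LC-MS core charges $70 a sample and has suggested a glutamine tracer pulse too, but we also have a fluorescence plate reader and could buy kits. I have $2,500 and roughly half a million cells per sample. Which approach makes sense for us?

I'd use targeted LC-MS and leave the tracer for later. With half a million cells, alpha-ketoglutarate is likely to be near or below a kit's detection limit. LC-MS can also give you fumarate and 2-hydroxyglutarate, which, like succinate, inhibit histone demethylases.

Start with two mock and two infected samples at 24 hours ($280) to confirm detection. Then run mock and infected cultures at all three times in four independent experiments (24 samples, $1,680). That leaves $540 for isotope-labeled internal standards, blanks and repeats. Ask whether calibration and setup cost extra, and pool two wells per sample if the pilot signal is marginal.

Use the core's extraction protocol if they have one. Otherwise, rinse for a few seconds in ice-cold saline, put the plate on dry ice, and add 0.5 to 1 mL of 80% methanol, prechilled to -80 °C and containing the standards. Scrape, spin at about 16,000 g for 10 minutes at 4 °C, and store the supernatant at -80 °C. Avoid trypsinizing, since these pools change within minutes. Keep feeding schedules identical and submit the main experiment as one randomized batch.

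Toxoplasma has its own TCA cycle, so your values will represent host plus parasite, with the parasite share growing over time. Make the succinate to alpha-ketoglutarate ratio your main readout, and express amounts per host cell, because total protein includes parasite protein. Use parallel wells for blots, cell counts and parasite burden. Check for egress at 36 hours, especially with RH, as lysis will distort the measurements.

The glutamine tracer becomes worthwhile once you see a change and want to know its source. Kits make sense only if you can scale up to several million cells and need many conditions. If the core cannot detect alpha-ketoglutarate even after pooling, ask about derivatization or GC-MS.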